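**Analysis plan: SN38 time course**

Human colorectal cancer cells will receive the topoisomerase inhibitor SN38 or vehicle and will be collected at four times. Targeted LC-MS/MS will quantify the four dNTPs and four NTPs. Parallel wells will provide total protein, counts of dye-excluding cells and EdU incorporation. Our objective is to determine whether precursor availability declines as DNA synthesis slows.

Most analysts would first divide each dNTP by summed NTPs. However, SN38 can double or triple major NTPs, making undepleted pools look scarce. Protein normalization can also suggest scarcity, because dead cells contribute protein after losing nucleotides.

We will therefore use NTP ratios only if summed NTPs per intact cell stay constant. Otherwise, we will compare dNTPs per intact cell. If ribonucleotide reductase remains active, we expect unused precursors to accumulate, perhaps mainly dATP and dTTP. Published patterns are inconsistent, so we will test that expectation for all four.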